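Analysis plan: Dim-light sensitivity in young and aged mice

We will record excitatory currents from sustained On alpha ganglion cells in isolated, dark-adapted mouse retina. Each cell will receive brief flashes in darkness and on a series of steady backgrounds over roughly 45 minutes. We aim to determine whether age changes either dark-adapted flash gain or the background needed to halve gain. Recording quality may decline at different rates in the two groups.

Stability will be assessed on a dim background. In primate On parasol cells, a circuit nonlinearity suppresses weak dark responses and appears to weaken after exposure, even when bleaching is negligible. If mice share this behavior, repeated dark measurements could disguise rundown and distort the age comparison. The primate evidence is limited and may not transfer, so we will check our preparation first.

1. Pilot recordings will identify a dim reference at which doubling a weak flash doubles the response and repeated blocks agree. The primate working value of 0.05 R*/rod/s will serve only as a starting point.
2. In both age groups, pilots will compare dark responses before exposure and at several delays afterward. Altered dark gain alongside steady reference gain will indicate history dependence. We will not presume that a few minutes restores the original state.
3. Each main recording will use an unexposed piece. We will confirm sensitivity and complete the dark series, at several flash strengths, before any background.
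4. The reference will follow immediately and recur after each test background, with an unchanging flash. Test flashes will be scaled to produce comparable, unsaturated responses. Flashes will last 10 ms and repeat once per second, provided responses recover between them.
5. Gain will equal the response minus its preflash baseline, divided by flash strength. Trials will count once gain has plateaued, particularly after bright backgrounds.
6. Segments with sustained reference shifts exceeding trial-to-trial uncertainty will be excluded.
7. Dark gain will come solely from the initial series and be compared between ages at a matched, reported flash strength. Background gains will also be reported relative to the reference. Dark-normalized values slightly above one will be retained.
8. We will fit G = Gmax/(1 + I/I0), where I is background intensity and I0 halves gain, leaving Gmax free. After checking the fits, we will compare I0 between ages, treating animals as the independent units.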